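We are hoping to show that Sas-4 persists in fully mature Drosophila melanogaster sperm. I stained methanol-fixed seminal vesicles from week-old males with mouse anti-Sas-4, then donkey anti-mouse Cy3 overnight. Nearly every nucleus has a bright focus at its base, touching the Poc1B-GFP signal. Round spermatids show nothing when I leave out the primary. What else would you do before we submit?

Restain using an anti-mouse VHH nanobody or chicken IgY secondary, and run the no-primary control on mature sperm under identical conditions. Most donkey and goat IgG secondaries create just such a focus on their own, even overlapping Poc1B-GFP, while young spermatids can stay blank. Your present images therefore cannot establish persistence.

Few VHH and IgY conjugates have been tested, so make sure yours leaves the nuclear base dark. Your mouse primary might also stick there. Include matched nonimmune mouse IgG, and confirm any surviving signal with fluorescently tagged Sas-4.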